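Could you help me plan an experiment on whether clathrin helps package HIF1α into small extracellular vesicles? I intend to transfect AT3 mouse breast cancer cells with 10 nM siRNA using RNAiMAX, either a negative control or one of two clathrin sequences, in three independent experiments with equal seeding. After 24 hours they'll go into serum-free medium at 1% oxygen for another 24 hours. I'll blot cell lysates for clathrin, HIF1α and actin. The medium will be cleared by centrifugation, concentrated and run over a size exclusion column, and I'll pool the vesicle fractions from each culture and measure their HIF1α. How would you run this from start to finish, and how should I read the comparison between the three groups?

The HIF1α in each pool depends on both how many vesicles were released and how much each carries. Clathrin acts in endocytosis and endosomal sorting, so silencing it could change vesicle release, reuptake and cell growth. Half as many normally loaded vesicles would look just like a halving of packaging. Equal seeding won't prevent this, and both siRNAs would share the effect, so you need to count vesicles.

I would run it as follows.

1. Pilot the knockdown. Clathrin heavy chain is long-lived, so if depletion is weak at 24 hours, start collection at 48 to 72 hours.
2. Wash off the serum, add equal volumes of serum-free medium and incubate at 1% oxygen for 24 hours.
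3. Collect the medium and lyse the cells immediately on ice, since HIF1α decays within minutes in air. Blot as planned, and measure cell number and viability in parallel wells.
4. Clear the medium at about 300, 2,000 and 10,000 g, concentrate it and pool identical column fractions.
5. Measure particle number and size by nanoparticle tracking.
6. Load equal particle numbers and blot for HIF1α, CD9 and TSG101 within the linear range. Confirm that HIF1α is inside the vesicles using protease with and without detergent.

Compare each siRNA with its own experiment's control for particles per cell, HIF1α per particle and cellular HIF1α. If total vesicle HIF1α falls in step with particle number, clathrin is affecting vesicle yield. If it falls in step with cellular HIF1α, reduced supply could explain it, while a size shift suggests a different vesicle population.

Conclude that clathrin supports packaging only if both siRNAs reproducibly lower HIF1α per particle, with cellular HIF1α, viability and vesicle size broadly unchanged.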